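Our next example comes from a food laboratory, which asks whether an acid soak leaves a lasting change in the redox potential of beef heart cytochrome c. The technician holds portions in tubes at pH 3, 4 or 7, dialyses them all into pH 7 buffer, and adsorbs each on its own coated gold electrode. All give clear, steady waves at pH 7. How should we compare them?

You might remember that acid can permanently silence a protein sitting on an electrode, even one that tolerates it in solution. If we were acidifying films, we would have to establish how far this protein could go on this surface. But look at where the acid was applied. It was in the tubes, and it was gone before adsorption. Every film has known only pH 7.

So we do the usual thing. Average the anodic and cathodic peak potentials, repeat with independent portions, and compare each soaked group with the neutral control.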